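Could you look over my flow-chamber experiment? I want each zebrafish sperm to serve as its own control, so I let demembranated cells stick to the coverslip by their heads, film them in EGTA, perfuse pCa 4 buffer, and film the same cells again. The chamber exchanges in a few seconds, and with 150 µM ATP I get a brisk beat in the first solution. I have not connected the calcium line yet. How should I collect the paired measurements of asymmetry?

Settle the ATP concentration in the second solution first. Higher ATP quickens zebrafish flagella but leaves fewer of them active, particularly at pCa 4. Your 150 µM could give you a lovely first movie and nothing to pair it with.

1. Load fresh chambers with 50, 100, 150 or 200 µM ATP, testing each with 0.1 mM CaCl₂ and, separately, 0.1 mM EGTA. Include 50 µM ADP throughout to make frequencies more uniform.
2. Count moving and motionless cells, recording frequency as a separate measure. The upper limit is only known for one buffer, so trust your own counts.
3. Fill both reservoirs at the ATP level that keeps the most cells beating steadily in calcium, probably near 50 µM. Accept the slower beat.
4. Record at about 100 frames per second before and after exchange. For each recording, pool tangent angles from at least five frames covering one cycle and regress them on arc length. Compare the absolute slopes within each cell.

Report how many cells keep beating. If perfusion stops them all, reduce ATP before attributing the arrest to calcium alone.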